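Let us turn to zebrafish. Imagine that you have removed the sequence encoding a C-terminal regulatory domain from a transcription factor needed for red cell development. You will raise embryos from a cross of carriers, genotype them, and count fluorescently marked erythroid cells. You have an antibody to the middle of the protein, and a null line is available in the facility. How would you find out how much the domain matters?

The customary move is to compare homozygotes with wild type, but that assumes the deletion leaves the protein level alone. In mouse pro-B cells, deleting CRD1 from Pax5 doubles or triples the protein. Put that allele over a null, and the level comes nearer normal while the defect worsens. This isn't established in fish, so check.

Stain stage-matched cells from several homozygous and wild-type siblings together, subtracting the background of non-expressing cells. If levels match, use homozygotes. If the mutant level is roughly doubled or more, cross deletion carriers to null carriers. Then measure protein and cell numbers in deletion-over-null, homozygous, null-heterozygous and wild-type embryos. For a smaller rise, do this when the defect's size matters.

Is that sure to reveal the domain's true contribution? No. Compensation by extra protein is the likely story for Pax5, but one weakened copy may supply too little when the gene first turns on, and the null heterozygote cannot exclude that. So report both doses with their protein levels, and rest your claims on what they share.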